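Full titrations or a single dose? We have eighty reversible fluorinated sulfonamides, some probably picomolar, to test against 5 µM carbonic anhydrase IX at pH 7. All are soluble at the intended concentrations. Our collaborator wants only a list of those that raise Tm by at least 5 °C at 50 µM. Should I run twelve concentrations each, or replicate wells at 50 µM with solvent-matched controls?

Best answer: You would be reading very strong binders in large excess, where the response may have stopped reflecting dose. Tm can level off at one equivalent, perhaps because the complex opens too slowly during the scan. Converting a point far along that plateau into Kd makes binding appear too weak, which is why affinity work needs stoichiometric anchoring and a pH cross-check.

But the error enters with that conversion, and your list requires none. A compound whose Tm levels off at 5 µM either clears the threshold at 50 µM or doesn't, and you will measure that directly. Use replicate wells at the single dose, subtract the control Tm, and send the list.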